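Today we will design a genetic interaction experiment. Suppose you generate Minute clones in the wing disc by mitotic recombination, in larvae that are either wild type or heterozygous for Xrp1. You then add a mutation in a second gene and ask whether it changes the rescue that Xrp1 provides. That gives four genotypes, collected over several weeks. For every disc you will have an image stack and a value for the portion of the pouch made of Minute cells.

Sort the larvae by sex before you dissect, and make all four genotype comparisons within one sex. Minute cells take up considerably less of the pouch in males, so much so that male and female values may scarcely overlap. The gap remains with Xrp1 knockdown and in Xrp1 heterozygotes, though it appears weaker in the heterozygotes.

Consider what happens if you skip this. Each genotype's mean becomes pM + (1 − p)F, where p is its proportion of males and M and F are the male and female means. If p changes by a half between samples, the mean moves by half the sex gap without any genetic effect. You could mistake that for an interaction.

Second, put controls of the matching sex into every heat shock, because coverage drifts between batches. If you want to compare the sexes, draw both from one vial.

Third, calculate coverage as Minute area over pouch area.

Fourth, measure death in its own right. Stain for apoptosis and image right down to the basal side, where dying cells collect. Find the apoptotic fraction among losers within roughly two cell diameters, or 8 µm, of winners, and then in clone centres. Border death is fairly steady across batches and shows no detectable difference between sexes.

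Fifth, interpret the readouts side by side. Smaller coverage with the same border death suggests a difference in growth. Equally, death can fall while coverage stays put.

You may wonder about X-linked FLP dosage. It is an unlikely explanation, since autosomal FLP leaves the gap in place and neutral clones have none. Run those two controls if you doubt your induction.

Finally, this knowledge rests on one laboratory's work and the mechanism is unknown. Measure the gap yourself, do not label it stronger competition, and do not assume its direction elsewhere. In Myc supercompetition, females reportedly eliminate more losers.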